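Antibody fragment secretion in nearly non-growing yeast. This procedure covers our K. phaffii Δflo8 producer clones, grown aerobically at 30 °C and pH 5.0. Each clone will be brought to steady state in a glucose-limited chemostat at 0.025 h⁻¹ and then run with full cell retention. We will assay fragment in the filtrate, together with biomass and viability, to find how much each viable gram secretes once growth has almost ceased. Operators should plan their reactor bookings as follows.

1. Book the start of retention for about chemostat day 12 before inoculating. An 18-day hold nearly doubles later maintenance glucose demand in this secreting background and reduces viability and biomass yield.
2. Confirm steady state and keep the booking. Passing five volume changes renews the medium but does not make further waiting harmless.
3. Treat every clone alike, because unequal histories can masquerade as clone differences. Equally long holds could impair them all.
4. Record the actual duration. An effect on secretion itself is not established, but the cultures differ physiologically, so analyze late runs separately.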